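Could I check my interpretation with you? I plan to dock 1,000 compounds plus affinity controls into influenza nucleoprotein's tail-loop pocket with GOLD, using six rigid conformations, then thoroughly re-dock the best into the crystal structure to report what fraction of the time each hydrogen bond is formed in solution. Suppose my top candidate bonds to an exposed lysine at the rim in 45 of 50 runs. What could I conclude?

Start with what the 45 out of 50 counts. Each GOLD run is an independent genetic algorithm search for a high-scoring pose, so the count reflects how reliably the search converges on that contact in one fixed structure. The runs are not samples from a thermal ensemble. Searching harder could push the count towards 50 without anything about the molecule changing.

An exposed lysine is particularly likely to give this signal misleadingly. In the crystal model its flexible side chain is frozen in one position, offering a donor that the scoring function rewards. In solution it moves between rotamers, and both it and your ligand's acceptor can bond to water instead. The contact may therefore gain very little free energy and break and re-form constantly. Screening against six conformations helps with pocket shape, but your final count comes from one rigid structure, and affinity controls test ranking without calibrating occupancy.

Now suppose the bond were rarely present in solution, or the compound did not bind at all. GOLD would still place it in the pocket and could easily pick the same lysine 45 times. An occupancy of 10% and one of 90% are both compatible with your result, so this problem is large enough to remove the intended interpretation altogether.

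You can conclude that the docking reproducibly favours a pose with this contact, and report it as present in 45 of 50 docked poses. You cannot say it is formed 90% of the time, and I would expect a rim lysine contact to be intermittent, probably well below that. To estimate occupancy, run several independent explicit-water molecular dynamics simulations of the complex, with stated distance and angle criteria, checking that the pose persists. Binding measurements with a lysine mutant or an analogue lacking the acceptor would test whether the contact matters.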